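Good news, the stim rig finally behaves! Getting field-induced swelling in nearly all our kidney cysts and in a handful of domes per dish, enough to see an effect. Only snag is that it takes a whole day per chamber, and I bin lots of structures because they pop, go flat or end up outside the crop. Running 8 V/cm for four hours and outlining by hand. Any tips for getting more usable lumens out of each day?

Your cheapest gain is probably to image a larger area and stimulate for less time. Tile at 10x with 10 to 15% overlap every five to ten minutes, save full frames and crop afterwards. Leave at least one cyst diameter around each structure, plus about 50% headroom in z.

Then check your existing movies for when the swelling becomes clear and when the popping starts. If you have a good signal by 60 to 90 minutes, stop there. With a 30 minute baseline and the next chamber already warming, two or three runs a day become realistic.

Those movies should also explain the losses. For domes that flatten or drift away, suspect field-driven migration of the monolayer, which can deflate them, possibly by straining the rim. If the sheet moves, titrate the PI3K inhibitor LY294002 to stall it, starting near 25 µM (50 µM can reverse migration). Preincubate for an hour, keep it in the perfusate and treat shams too, since it may affect transport. Measure domes whose surroundings stay still and report the rest separately. Cysts don't need the drug.

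Structures that swell and then suddenly collapse are probably rupturing, so choose smaller ones and try 5 to 6 V/cm if shorter runs don't help. Domes also collapse spontaneously, so compare with shams. If everything sags late in the run, check temperature and pH, and increase perfusion or refresh the bridges.

Don't bin the ones that pop, since they may be your strongest responders. Keep their traces up to rupture, use initial swelling rate as the main readout, and report the fraction that collapse and when. Fix your inclusion rules using baseline frames, plus a motion cutoff for domes set from shams.

For outlining, try Cellpose or ilastik, training on some of your hand outlines and validating on about twenty others. Equatorial area gives a reasonable volume estimate for round cysts, but domes need a stack for height. Unless you specifically need domes, concentrate on cysts, since nearly all respond, and seed more densely while keeping them a couple of diameters apart.

If you do need all four hours, run two chambers in series on the stage, provided their cross sections match and your supply has enough voltage. Extra chambers are worth more statistically than extra lumens in the same one.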